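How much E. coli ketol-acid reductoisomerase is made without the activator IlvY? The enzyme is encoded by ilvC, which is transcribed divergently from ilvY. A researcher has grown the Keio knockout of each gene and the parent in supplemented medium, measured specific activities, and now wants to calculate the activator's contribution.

Activity above background equals expression multiplied by target integrity, taken as one for a working gene and zero for a broken one. A mutant-to-parent ratio therefore measures regulation only when both targets are intact. Keio ΔyqhC fails this condition because it also lacks the start of yqhD.

Check your strain by placing its construction primers' homology arms on the parent genome. If the interval between them touches ilvC or its control region, rebuild the deletion within ilvY and sequence the junctions. Assuming equal backgrounds, dependence is then (parent − clean ΔilvY) / (parent − ΔilvC).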